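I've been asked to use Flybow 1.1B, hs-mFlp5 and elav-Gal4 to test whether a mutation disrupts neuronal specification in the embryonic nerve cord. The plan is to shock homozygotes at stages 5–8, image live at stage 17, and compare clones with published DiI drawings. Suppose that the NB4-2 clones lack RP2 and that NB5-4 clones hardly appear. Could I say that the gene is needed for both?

I'd be treating the absence of a label as the absence of a cell, with a reference that was labelled another way. A heritable mark reveals only what is born after it takes hold, and a brief induction may miss founders that aren't yet ready. Either gap can pass for a defect.

RP2 comes from the first division of NB4-2, and NB5-4 delaminates late. Both are just what an early shock tends to miss in normal embryos, so I could report two phenotypes for a harmless mutation.

The likely explanation is that Flybow recombines once a neuroblast has delaminated, often after it has divided, rather than in the neuroectoderm. DiI applied to a neuroectodermal cell captures the whole family.

I'll run mutants and controls side by side, each in two cohorts, one shocked at stages 5–8 and one at stage 11, about 6–7 hours after laying at 25°C. I'll judge NB5-4 from the later pair. Since first-born cells will often be missing whatever the genotype, I'll score RP2 independently, by position and Even-skipped staining.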